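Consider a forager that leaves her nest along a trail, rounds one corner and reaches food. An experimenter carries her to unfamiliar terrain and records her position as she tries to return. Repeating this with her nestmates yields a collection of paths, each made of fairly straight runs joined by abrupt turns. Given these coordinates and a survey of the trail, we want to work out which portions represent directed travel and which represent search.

Test the headings after the first turn before classifying them. The reason is that two processes produce such a turn. An ant may start searching, or she may adopt her route's next bearing, apparently prompted by path integration even without trail cues.

Search should scatter headings across ants, whereas switching aligns them. For n headings θ, each measured from its own turning point, define r = √[(Σcos θ)² + (Σsin θ)²]/n. Scattered directions cancel and aligned ones add, so Rayleigh's Z = nr² above roughly 3 indicates direction at the 5% level.

To identify that direction, let the homeward route run a metres north, then b metres east. An ant turning after fraction f of the first leg has her fictive nest at atan2(b, (1 − f)a), while retracing predicts 90° regardless of f. Because f may be only 0.4–0.8, distance cannot rule retracing out. Bearing discriminates: with equal legs and f = 0.5, the predictions differ by 27°.

Compare observed headings with both predictions, then repeat on later segments until alignment disappears. Small samples can make it disappear prematurely.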